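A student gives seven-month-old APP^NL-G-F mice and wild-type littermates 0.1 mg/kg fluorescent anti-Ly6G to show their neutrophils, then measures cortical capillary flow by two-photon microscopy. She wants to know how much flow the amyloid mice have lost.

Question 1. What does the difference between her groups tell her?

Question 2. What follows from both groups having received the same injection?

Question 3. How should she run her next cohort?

Answer 1. Taken as the untreated deficit, it is probably too small. Even non-depleting anti-Ly6G can raise flow in amyloid mice, probably by weakening neutrophil adhesion.

Answer 2. The bias remains. Wild-types have few stalled capillaries to reopen, so the benefit goes to the amyloid mice and the gap narrows.

Answer 3. She should take the deficit from flow recorded before labelling. Because evidence is thin and labs' results are mixed, she should also check for the effect by comparing flow before and after injection in both genotypes, alongside vehicle controls.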